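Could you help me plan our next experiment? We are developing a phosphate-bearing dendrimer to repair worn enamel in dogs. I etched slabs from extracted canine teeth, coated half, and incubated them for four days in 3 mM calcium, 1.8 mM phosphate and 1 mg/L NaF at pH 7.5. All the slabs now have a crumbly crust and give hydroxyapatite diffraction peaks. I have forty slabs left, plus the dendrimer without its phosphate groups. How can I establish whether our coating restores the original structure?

The usual approach is to hurry growth along with a rich mineral bath, but that can make an effective coating look inert. At high supersaturation, calcium phosphate probably forms spontaneously and collects on any surface, even with trace fluoride present. Your most important change is to give the dendrimer about six days in a medium that deposits slowly.

1. Make artificial saliva the main medium and write down its composition. Keep a few slabs in your present bath for comparison.

2. Before using any slabs, warm each medium alone at 37 °C for 24 hours. Watch for sediment and follow extinction at 405 nm, reading often at first. A rise suggests bulk precipitation, and a subsequent drop can mean crystallization. If it precipitates, reduce calcium, phosphate or pH and retest. Simply halving the concentrations may not be enough.

3. Pilot with uncoated slabs and slabs carrying the phosphate-free dendrimer. Favor a medium that leaves both nearly bare.

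4. Measure sound and etched hardness, then incubate all three groups with fresh medium every day. Remove slabs at about three and six days. Reactions in a tube may finish within an hour, but surface repair takes days.

5. Inspect cross-sections for aligned crystals that continue from the underlying enamel. Your diffraction peaks cannot settle this, because a disordered crust produces them too.

6. Use nanoindentation to calculate hardness recovery as (treated − etched)/(sound − etched). Convincing repair should restore most of the loss while controls regain little.

If all groups are crusted again, revisit the medium first. If only the coated slabs have a thin aligned layer, give them longer.

The evidence behind this plan is confined to one peptide family in vitro, and saliva may help through crystallization inhibitors as well as lower supersaturation. Use your pilot to adjust the conditions for dendrimers and dog enamel.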